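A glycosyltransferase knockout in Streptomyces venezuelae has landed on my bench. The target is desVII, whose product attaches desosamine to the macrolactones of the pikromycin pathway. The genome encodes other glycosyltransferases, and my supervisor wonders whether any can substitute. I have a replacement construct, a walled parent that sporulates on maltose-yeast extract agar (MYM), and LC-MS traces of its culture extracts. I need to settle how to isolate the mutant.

The sugar acceptor here is a macrolactone, which places this enzyme in secondary metabolism and outside peptidoglycan synthesis. That decides my choice of plates.

Deleting a glycosyltransferase with a possible backup does resemble the murG problem in Kitasatospora viridifaciens. There the cell loses an enzyme that makes its wall precursor, and the mutant can be unrecoverable on MYM although it grows well there later. Such a deletion calls for selection on high-sucrose medium first. Losing DesVII leaves wall synthesis intact, and the cells need no substitute enzyme to survive. I have no reason to separate recovery from ordinary cultivation.

I will conjugate as usual, counterselect the donor with nalidixic acid, and select for the cassette on routine agar. Then I will restreak on MYM, pick colonies that keep the marker but lose the backbone, and confirm the replacement by PCR. Finally, I will grow independent mutants beside the parent in production medium and look for glycosylated products by LC-MS. Complementation will check that any change comes from losing desVII.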